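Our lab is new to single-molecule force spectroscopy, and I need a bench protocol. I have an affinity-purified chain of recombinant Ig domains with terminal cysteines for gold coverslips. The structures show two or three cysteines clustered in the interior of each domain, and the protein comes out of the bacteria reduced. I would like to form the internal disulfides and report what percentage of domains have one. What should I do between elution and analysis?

The essential ingredient is copper. The usual choice, peroxide alone, works on surface cysteines, but interior pairs can remain mostly reduced after days of exposure, probably because the fold shields them. With copper present, most can oxidize in one night.

1. Put the protein in a buffer free of reductants and chelators. EDTA would bind the catalyst. Save some untreated protein as a control.
2. Add CuCl₂ to 1 mM and hydrogen peroxide to 0.3%, and leave it overnight.
3. On the first attempt, split the reaction between 4 °C and room temperature. Some domains convert almost fully in the cold, while others retain a reduced minority even when warmed.
4. Add TCEP to 20 mM and hold on ice for 30–60 minutes. The terminal cysteines become available for gold again, and well-buried disulfides remain. Skip this if a bond you want is exposed, since TCEP would remove it.
5. Run size exclusion in 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA. Check for aggregates and measure intact mass, as the treatment can damage side chains.
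6. Predict a step size for every possible pairing. Subtract roughly 0.4 nm per enclosed residue from the reduced contour length gain, then convert to extension at your force.
7. Pull both samples hard and long enough to unfold reduced domains. Oxidized ones can give way first, so weak pulls exaggerate conversion.
8. Calculate percent oxidized as 100 × shortened unfolding steps ÷ all unfolding steps. A third cysteine can rearrange the bond after unfolding and produce a delayed extra step, about 4 or 17 nm in titin. Exclude these from both counts.

The supporting evidence is limited to a few titin constructs and does not separate the effects of copper and temperature. A copper-free aliquot at each temperature will settle that for your protein. The pairings you obtain may also differ from those in cells.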